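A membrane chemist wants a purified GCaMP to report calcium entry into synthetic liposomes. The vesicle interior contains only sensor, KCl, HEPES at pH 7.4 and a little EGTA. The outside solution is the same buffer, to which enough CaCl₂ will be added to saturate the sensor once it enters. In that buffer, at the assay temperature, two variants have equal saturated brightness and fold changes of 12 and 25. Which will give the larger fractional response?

Start with what produces the signal. If B is calcium-free fluorescence, R the measured fold change and θ the activated fraction, then F = B[1 + (R − 1)θ]. Saturation gives RB, so maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1, with θ evaluated before stimulation.

Moving a sensor from magnesium-free buffer into cytosol introduces another factor. Millimolar Mg²⁺ can multiply B by a factor M while leaving saturation unchanged, making the range R/M. Because M can reach severalfold and differ greatly between point mutants, sensors intended for cells must be compared with magnesium present.

These liposomes, however, contain the calibration buffer, and neither side of the membrane has magnesium. Thus M = 1, and the measured ranges apply directly.

EGTA keeps starting calcium near zero, so θ ≈ 0 and the expression reduces to R − 1. The predicted maximum responses are 11 and 24. With saturated brightness equal, the chemist should choose the 25-fold variant and proceed with the assay.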